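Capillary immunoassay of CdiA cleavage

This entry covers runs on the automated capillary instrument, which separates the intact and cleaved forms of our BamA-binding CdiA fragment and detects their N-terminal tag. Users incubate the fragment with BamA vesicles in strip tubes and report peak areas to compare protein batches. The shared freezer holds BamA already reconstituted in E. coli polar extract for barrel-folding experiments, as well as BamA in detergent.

The ready-made vesicles contain polar extract, which supports BamA's folding activity but no detectable CdiA cleavage.

1. Reconstitute fresh BamA in DMPC, because CdiA apparently inserts itself after docking and needs saturated C10 to C14 PC, with DMPC best.
2. Include empty DMPC vesicles, because about a tenth cleaves without receptor. This is modest beside roughly 70% or more with BamA.
3. Incubate for four hours at a steady 25 °C, since DMPC melts near 24 °C.
4. Report cleaved peak area over both peak areas combined, so that loading differences cancel.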